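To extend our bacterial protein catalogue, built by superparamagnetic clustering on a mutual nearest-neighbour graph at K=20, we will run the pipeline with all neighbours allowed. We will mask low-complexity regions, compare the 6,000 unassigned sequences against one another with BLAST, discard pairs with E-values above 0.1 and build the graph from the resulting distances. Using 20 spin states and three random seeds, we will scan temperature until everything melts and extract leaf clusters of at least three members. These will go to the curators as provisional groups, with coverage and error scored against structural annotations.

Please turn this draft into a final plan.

Allowing all neighbours sounds like the risky step, because a densely connected graph can stay ordered as one block and then melt with little useful structure in between. Here, though, the E-value cutoff has already removed most possible pairs. Among 6,000 unassigned sequences, many will probably have fewer than twenty hits anyway, so the change should mainly restore links within larger families and to divergent members that failed the mutual-neighbour rule.

The cutoff is permissive, and could admit a few hundred chance links across the whole search. Those links will have long distances and weak couplings, so they should break well before real families do. Masking removes the main source of strong spurious matches, and the three-member minimum excludes isolated chance pairs. I see little reason to tighten the threshold at the expense of remote homologues.

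Multidomain proteins pose a more credible risk, since they can bridge unrelated families. However, a few bridges rarely keep two dense groups correlated as temperature rises, and you are extracting leaves, where such groups have had the most opportunity to separate. Some mergers or oversplitting may remain, but that is tolerable in provisional groups going to curators. The structural scores will give an independent estimate of error, at least for the annotated portion.

Nor do the simulation settings worry me much. Extra edges may shift the transition temperatures, but scanning to complete melting accommodates that. Twenty spin states do not limit you to twenty clusters, and three seeds should expose seriously unstable assignments.

I would adopt the draft as the final plan. Mask the sequences, run the all-against-all BLAST, retain every pair with an E-value of 0.1 or less, and scan to melting with twenty states and three seeds. Then send the leaves of at least three members to the curators with their coverage and error scores.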